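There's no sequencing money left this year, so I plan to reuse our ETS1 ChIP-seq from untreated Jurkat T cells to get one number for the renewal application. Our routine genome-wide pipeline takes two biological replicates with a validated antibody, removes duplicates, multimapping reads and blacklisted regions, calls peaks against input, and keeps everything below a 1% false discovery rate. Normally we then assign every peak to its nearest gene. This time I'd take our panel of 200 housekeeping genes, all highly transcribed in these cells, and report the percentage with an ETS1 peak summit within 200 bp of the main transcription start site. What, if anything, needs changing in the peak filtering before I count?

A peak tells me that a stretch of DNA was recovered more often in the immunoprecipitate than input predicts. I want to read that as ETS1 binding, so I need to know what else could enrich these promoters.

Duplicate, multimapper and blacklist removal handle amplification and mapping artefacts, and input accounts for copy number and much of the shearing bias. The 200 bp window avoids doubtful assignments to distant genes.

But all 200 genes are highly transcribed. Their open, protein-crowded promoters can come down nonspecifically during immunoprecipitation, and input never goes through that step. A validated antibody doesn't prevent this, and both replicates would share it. That is a general limit of ChIP, though, and nothing here suggests it has taken over this experiment. The useful question for filtering is whether some identifiable class of doubtful peaks can enter my count.

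ETS1 ordinarily occupies accessible DNA, so the calls I would distrust most in a genome-wide list are those in closed chromatin, generally far from active start sites. Our usual nearest-gene assignment would turn them into apparent targets. This time a summit must lie within 200 bp of the start of a gene that is highly transcribed in these very cells. Such promoters are open, so intersecting my peaks with an accessibility map would return essentially the same list. They are also commonly rich in ETS sites, which makes enrichment with a validated ETS1 antibody an expected result.

My number says how many of these promoters carry a peak. It doesn't claim that ETS1 is their only ETS factor or that their expression depends on it, and two replicates called against input are ordinary support for it.

I'll keep the filtering as it is, count each gene once if it has a qualifying summit, and divide by 200. That percentage goes into the renewal with the window and the 1% threshold stated.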